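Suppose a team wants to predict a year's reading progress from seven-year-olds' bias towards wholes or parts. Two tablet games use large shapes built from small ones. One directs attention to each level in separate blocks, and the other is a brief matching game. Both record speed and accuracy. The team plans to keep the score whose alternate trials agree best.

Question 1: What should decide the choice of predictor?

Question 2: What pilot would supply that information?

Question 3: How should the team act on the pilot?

Answer 1: Choose by the retest reliability of the exact score, because the prediction treats bias as a lasting characteristic. Agreement between alternate trials can favour the wrong candidate. Among young adults, blocked Navon reaction-time bias is fairly consistent within a session but retests around 0.4 a week later, whereas single-match Kimchi-Palmer reaction-time bias reaches about 0.7 despite a lower split-half. Whether children's games behave this way has to be checked.

Answer 2: Have about 60-75 children play both games twice, separated by the interval over which bias needs to hold. Calculate odd-even and between-session correlations, with intervals from 1,000 bootstrap resamples of children. Treat speed and accuracy separately, since one game can yield both repeatable and unrepeatable scores.

Answer 3: A retest near 0.3-0.4 calls for changing the game and piloting again. If it is brief and its halves also disagree, extra trials are worth trying first, though they may not help. The team should adopt a score that retests near 0.7, even when its halves agree poorly.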